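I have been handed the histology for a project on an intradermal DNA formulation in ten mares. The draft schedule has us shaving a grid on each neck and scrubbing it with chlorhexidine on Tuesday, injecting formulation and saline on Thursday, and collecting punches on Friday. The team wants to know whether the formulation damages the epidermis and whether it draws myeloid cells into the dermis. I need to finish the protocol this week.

The schedule assumes that Tuesday's preparation will have healed by Friday, and I cannot count on that. Shaved, scrubbed horse skin can look fine days later yet be ulcerated and inflamed under the microscope. If my saline sites have already lost epidermis, I could miss what the formulation does to it.

My main change will therefore be to clip gently before injection and save the razor for the moment before biopsy. That should still ease sectioning while leaving little time for inflammation. This fix is untested, and the limited evidence does not separate razor from scrub or tell me how often ulcers form or how fast they heal. I will take pilot biopsies using our exact preparation.

Next, I will give all injection sites the same handling, down to the local anaesthetic. Each mare will also provide a prepared, uninjected sample and an untouched one. I will ask for some mares to receive vehicle alone, since a systemic response could lift counts at the saline sites of treated animals.

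If any necks have already been shaved and scrubbed, I should expect focal epidermal ulceration with mixed perivascular dermatitis. That means mostly lymphocytes, macrophages around vessels and under ulcers, and variable neutrophils, sometimes spread through the deep dermis. Saline sites might swell a little too.

I will score coded slides separately for epidermis, papillary dermis and reticular dermis. H&E may not distinguish the treatments, so I will stain for calprotectin, average positive myeloid cells over five random fields in each dermal layer, and compare treated and control sites within each mare. The reticular dermis may show differences best. Epidermis and hair sheaths also stain, so I will leave them out.

Finally, similar ulcers at uninjected, saline and treated sites will point to preparation, and I will blame the formulation only for an excess. If the controls are ulcerated and nothing differs, I will write that epidermal safety remains undetermined.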